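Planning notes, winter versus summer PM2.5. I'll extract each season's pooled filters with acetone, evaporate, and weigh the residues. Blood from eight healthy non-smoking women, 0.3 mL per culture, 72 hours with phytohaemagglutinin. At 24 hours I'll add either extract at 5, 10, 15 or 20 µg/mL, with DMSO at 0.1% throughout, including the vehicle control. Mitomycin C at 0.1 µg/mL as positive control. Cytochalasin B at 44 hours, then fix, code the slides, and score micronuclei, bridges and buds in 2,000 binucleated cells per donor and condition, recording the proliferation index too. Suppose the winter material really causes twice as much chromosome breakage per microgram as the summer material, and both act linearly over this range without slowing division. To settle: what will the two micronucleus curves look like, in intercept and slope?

Both curves will be straight lines rising from the same intercept, with the winter slope about twice the summer slope. The doubling applies to the excess over background. For illustration, if the vehicle control gives 8 micronuclei per 1,000 binucleated cells and summer extract at 20 µg/mL gives 14, winter will give about 20. Winter at 10 µg/mL should match summer at 20.

The intercept is shared because zero dose means the same donors' blood in the same vehicle. Could 48 hours in DMSO add breakage of its own? At 0.1% it is well below the roughly 1% usually accepted in this assay, and every culture gets the same amount, so any small contribution would lift both lines equally and leave the slope ratio alone.

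The slopes follow breakage because acentric fragments become micronuclei at division, and neither extract slows division. Dosing by residue mass makes this a comparison of potency per microgram. Donors will differ in background, so I'll fit donor-specific intercepts and test the season-by-dose interaction.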